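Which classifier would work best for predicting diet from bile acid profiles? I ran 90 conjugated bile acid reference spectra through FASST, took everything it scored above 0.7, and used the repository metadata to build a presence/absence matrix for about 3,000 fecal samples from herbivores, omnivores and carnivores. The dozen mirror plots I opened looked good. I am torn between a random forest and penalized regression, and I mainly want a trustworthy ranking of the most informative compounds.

Rebuild the matrix before choosing, because many of those presences, possibly most, may be spurious. FASST scores simplified spectra and only nominates candidates. A dozen plots cannot clean up the rest.

Fetch every hit's raw spectrum by its identifier, setting aside unretrievable ones. Pair peaks one-to-one within 0.02 Da for high-resolution data, then calculate Σ(aᵢbᵢ)/√(Σa² × Σb²) from consistently scaled intensities, with paired peaks on top and all peaks underneath. Mark a presence only above 0.7 with at least three matched ions. Losses can differ between compounds, which could reorder either model's ranking.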